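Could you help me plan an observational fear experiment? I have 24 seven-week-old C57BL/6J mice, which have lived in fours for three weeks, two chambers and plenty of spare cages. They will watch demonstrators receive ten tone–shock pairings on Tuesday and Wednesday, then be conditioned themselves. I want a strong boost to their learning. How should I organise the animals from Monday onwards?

Your sessions are specified, but the hours around them are open. Living things retain the effects of how they were kept, and standardising the test won't cancel those. Cultured cells grown in abundant glucose can show almost no peroxide-induced cross-linking of the protein p53, even when treated in plain buffer, probably because they are well supplied to reverse it.

Your equivalent of the growth medium is the home cage. Using those spare cages to make the mice keener on company could cost you part of the boost. That direction couldn't be guessed from the cells, and its mechanism is unknown, but C57BL/6J observers isolated from 24 hours before watching show weaker fear acquisition afterwards.

On Monday, move each intact foursome into a clean cage, apart from the demonstrators. Return each observer to the same companions after Tuesday's session, because nobody knows whether isolation matters before sessions, between them or both. After Wednesday's observation, hold each mouse alone for only about 15 minutes, then condition it.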